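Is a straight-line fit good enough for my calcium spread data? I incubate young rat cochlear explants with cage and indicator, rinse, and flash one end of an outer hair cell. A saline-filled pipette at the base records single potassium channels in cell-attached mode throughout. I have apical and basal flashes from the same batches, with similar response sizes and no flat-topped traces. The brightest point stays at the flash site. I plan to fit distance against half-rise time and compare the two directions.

Yes, go ahead with that fit. A pipette becomes a concern in these measurements when it loads the cell in whole-cell mode. It then washes out native buffers and keeps providing unphotolyzed cage, which chelates calcium. That probably creates a sink, and the spread can look slower and more directional than it is.

Your recordings are cell-attached. The membrane under the tip is unbroken and the pipette holds only saline, so it neither dialyzes the cytoplasm nor supplies chelator. You have no reason to repeat the experiment without it.

Convert each pixel to (F − F₀)/F₀, taking F₀ as its mean before the flash. Find the half-rise time at each axial position, regress distance on those times, and report the slope in µm/s for each cell. Then compare directions within batches and give the uncertainty on the difference. Your matched amplitudes make that comparison fair, the traces show no sign of saturation, and the stationary peak is consistent with passive diffusion. Describe the results as speeds in loaded cells, since cage and dye always contribute some buffering.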